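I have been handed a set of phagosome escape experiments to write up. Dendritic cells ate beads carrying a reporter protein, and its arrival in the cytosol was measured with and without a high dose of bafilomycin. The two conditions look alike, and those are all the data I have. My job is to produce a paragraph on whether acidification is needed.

A high dose does not tell me that the phagosomes stayed neutral, and a little surviving acidity could be enough. Labs disagree here, so I need to look in our cells. I will track acid-sensitive beads across the chase, comparing treated cells with their own starting value as well as vehicle. Then I will rerun escape alongside just enough ammonium chloride, present continuously, to keep that trace flat, checking that it spares the readout. Meanwhile, I can only write, "Strong acidification appears unnecessary, but a requirement for mildly acidic pH remains possible."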